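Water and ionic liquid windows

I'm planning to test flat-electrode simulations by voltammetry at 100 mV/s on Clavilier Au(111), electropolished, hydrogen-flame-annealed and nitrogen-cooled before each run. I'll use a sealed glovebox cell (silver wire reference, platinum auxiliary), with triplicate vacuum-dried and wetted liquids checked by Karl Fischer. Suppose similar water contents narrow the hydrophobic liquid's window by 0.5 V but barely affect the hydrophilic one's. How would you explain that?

The window depends on how much water reaches the electrode and how readily it reacts, and equal bulk contents guarantee neither. A hydrophobic liquid solvates water weakly, leaving it with high activity and a tendency to accumulate at charged surfaces. A hydrophilic liquid stabilizes it in the bulk through hydrogen bonding to anions.

Surface roughness could add reactive sites and weaken the comparison with flat-electrode simulations. However, an electropolished, flame-annealed Clavilier crystal exposes broad (111) terraces, and the same preparation precedes every run. Residual steps would have to create a half-volt, water-dependent effect in only one liquid, which is unlikely. Drift of the silver reference is also a poor explanation, since an offset moves both limits together and cancels from the width.

The likeliest explanation is therefore a difference in water activity and electrosorption. In the hydrophobic liquid, water gathers at the polarized gold and supports hydrogen evolution or gold oxidation before the ions decompose, narrowing the window by 0.5 V. In the hydrophilic liquid, water stays bound in the bulk and the limits barely move. This would support simulations predicting that contrast, although voltammetry gives only indirect evidence of interfacial water density.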